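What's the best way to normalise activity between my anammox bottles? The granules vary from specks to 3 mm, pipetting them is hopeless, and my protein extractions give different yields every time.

Normalise to volatile suspended solids, measured on each whole bottle at the end. That avoids both subsampling and extraction, and anammox grows slowly enough that biomass barely changes over a day or two. Collect everything on a precombusted, weighed glass fibre filter, rinse off the salts, dry at 105 °C, weigh, ignite at 550 °C and weigh again. Report rates as mg N per g VSS per day.

To load the bottles evenly, sieve out a narrow fraction, say 0.5 to 1 mm, drain it on mesh for a fixed time and weigh portions in with a spatula. Around 1 to 2 g VSS per litre is a good start. Size matters because large granules are diffusion limited and can be less active per gram. Keep air exposure brief, then flush the bottles and let them recover overnight.

If you are comparing treatments, it is even better to make each bottle its own control. Measure a baseline rate, feed back to the same substrate concentrations, apply the treatment and take the ratio. Include untreated bottles to catch drift between feeds.

If you need the granules alive afterwards, use drained wet weight, calibrated against VSS on a few spare portions. Should you need protein for a literature comparison, homogenise the whole bottle's biomass before hot NaOH extraction, as incomplete disruption probably explains your variable yields.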